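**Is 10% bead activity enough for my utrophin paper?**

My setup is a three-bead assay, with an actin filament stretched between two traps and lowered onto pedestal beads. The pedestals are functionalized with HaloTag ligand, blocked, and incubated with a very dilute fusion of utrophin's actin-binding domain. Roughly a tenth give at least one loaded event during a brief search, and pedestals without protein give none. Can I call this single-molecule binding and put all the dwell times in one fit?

**Accepted answer**

Not yet. Look at how many of those pedestals ever bound a second time. Despite blocking and covalent coupling, some can give one event and quit, most likely because the utrophin was only adsorbed and you pulled it off. An empty pedestal cannot mimic that.

Suppose half your positives were like this, while the others gave forty events each. Your active fraction would be doubled, although only about 2% of dwells would be affected, so the fit could look fine. Those dwells may also run short, since losing the anchor ends an event too.

The real frequency is unknown, and the evidence is qualitative and from one protein. Test it by making pedestals **without ligand but with your full fusion**, keeping blocking, washing and measurement the same. Continue running the empty ones.

Then **score a pedestal as active only after two separate loaded events**. If the no-ligand pedestals manage that, improve the washes or raise the number. State how many bound just once, keep them in your denominator, and drop their dwells.

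Your brief search may need extending. A real molecule with event rate k, estimated from repeaters, fails this test with probability exp(−kT)(1 + kT). Search for T = 6/k, checking filament contact throughout, to lose under 2%.

Now retune the dilution to an active fraction f of about 0.1. With λ = −ln(1 − f), you expect 1 − λexp(−λ)/f, around 5%, of active pedestals to hold several molecules. Also quote the more cautious value obtained by including once-only pedestals.

Get tens of events per repeater and fit only those that invariably release in one step. Keep multistep pedestals in f and compare their proportion with the prediction, since it can be much higher.

Finally, show that no-ligand pedestals almost never pass, more protein gives more activity, and dwell times match between pedestals. Do not apply the repeat requirement to a construct that pulling changes irreversibly or that rebinds too slowly to see, and do not treat passing it as proof of a monomer.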